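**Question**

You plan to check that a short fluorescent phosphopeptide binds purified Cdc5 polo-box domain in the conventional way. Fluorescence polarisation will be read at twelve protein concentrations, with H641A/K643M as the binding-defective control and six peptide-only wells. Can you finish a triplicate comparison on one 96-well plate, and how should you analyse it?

**Model answer**

The well count depends on whether two substitutions make an adequate negative control, since partly active controls can make real interactions look nonspecific. In cells, this mutant keeps roughly 50–70% of its signal at cohesin, possibly helped by its intact cleft and multiple docking sites, so cleft mutations are needed there.

Here, purified domain meets a short phosphopeptide in vitro, which is precisely where losing these phosphate contacts is known to cripple binding. The standard control is suitable.

Two proteins at twelve concentrations in triplicate take 72 wells, or 78 with the peptide-only wells, so one plate suffices. Subtract the free-peptide baseline and compare the curves. Conventional binding should be much weaker with the mutant.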